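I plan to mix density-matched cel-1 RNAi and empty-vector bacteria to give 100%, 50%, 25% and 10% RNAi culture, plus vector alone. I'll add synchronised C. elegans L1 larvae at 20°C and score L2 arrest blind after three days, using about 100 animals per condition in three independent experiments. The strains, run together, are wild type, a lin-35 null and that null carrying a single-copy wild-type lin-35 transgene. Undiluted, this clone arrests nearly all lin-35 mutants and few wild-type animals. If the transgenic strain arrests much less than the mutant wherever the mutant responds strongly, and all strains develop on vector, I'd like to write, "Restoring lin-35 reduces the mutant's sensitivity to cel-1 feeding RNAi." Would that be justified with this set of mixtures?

For that sentence, you need a dose at which the strains can differ, arrest that depends on the RNAi, and a comparison that isolates lin-35.

My first thought is that the dilutions might miss the informative range, since the response needn't fall in proportion to the RNAi bacteria. But you already know that undiluted culture arrests nearly all mutants and few wild-type animals, so rescue has plenty of room to show there. If the mutant stays fully arrested down to 10%, you can still see rescue, and if its response vanishes at 50%, you still have the undiluted comparison. You'd need finer spacing to estimate a fold change in sensitivity, but you aren't claiming one.

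Could slow growth in the mutant pass for arrest? After three days at 20°C, developing animals should be well beyond L2, and your vector plates test that for each strain. Density matching, running the strains together and blind scoring cover food and observer differences, while three experiments of about 100 animals per condition are ample for a large effect.

Then there is whether the transgene really restores function. A single copy might express imperfectly, but that would weaken rescue rather than produce the result you describe, and your wording doesn't require a full return to wild type. It is also in the same null, and avoids the repetitive arrays that can interfere with small-RNA pathways.

The remaining ambiguity is that lin-35 might alter either RNAi efficiency or how well larvae tolerate reduced capping enzyme. That would matter for a claim about RNAi in general, but either route changes sensitivity to cel-1 feeding RNAi, which is all your sentence says.

These mixtures will do, so go ahead as planned. If you see the pattern you describe, the sentence is justified.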